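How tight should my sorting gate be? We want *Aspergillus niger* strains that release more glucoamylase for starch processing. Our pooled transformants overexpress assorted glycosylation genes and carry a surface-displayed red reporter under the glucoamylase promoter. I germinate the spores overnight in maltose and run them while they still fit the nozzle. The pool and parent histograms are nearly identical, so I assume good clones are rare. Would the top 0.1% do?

Change the harvest time first. Glycosylation probably limits output only under heavy secretion, so improved germlings can look ordinary. Induce mycelium until glucoamylase rises strongly, trying about 72 hours, then digest the walls to release protoplasts. Even a surface reporter can leave usable fluorescence. Filter, keep the cells in 1 M sorbitol, and gently sort those brighter than identically treated parent cells into stabilized medium. If the histograms still overlap, harvest later. This approach rests on limited *Trichoderma* experience, so check that your signal survives digestion and confirm secretion in flasks.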